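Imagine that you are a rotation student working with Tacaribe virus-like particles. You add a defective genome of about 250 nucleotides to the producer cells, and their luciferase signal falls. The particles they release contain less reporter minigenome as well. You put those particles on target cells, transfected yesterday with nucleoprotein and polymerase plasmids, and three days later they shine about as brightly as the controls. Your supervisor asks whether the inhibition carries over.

If you answer no, you may be mistaking a property of your target cells for a property of the defective genome. Less minigenome was packaged, yet the same light came out. That should make you ask whether those cells can report a difference at all.

We think defective genomes interfere by competing for nucleoprotein and polymerase, and you have just supplied plenty of both. The signal might also have reached a plateau or evened out through secondary spread. The mechanism is unsettled, and the evidence for masking comes from this one system.

So do the experiment again, with untransfected targets as your main readout and nanoluciferase for sensitivity. Give them half of each supernatant, and give helper-transfected targets the other half. Make sure the untransfected control is well clear of the background from producers without polymerase, and that less supernatant gives less light.

Now divide the defective-genome signal by its own control in each half. If that number is below one only in the untransfected half, the inhibition did carry over, and your helpers hid it.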